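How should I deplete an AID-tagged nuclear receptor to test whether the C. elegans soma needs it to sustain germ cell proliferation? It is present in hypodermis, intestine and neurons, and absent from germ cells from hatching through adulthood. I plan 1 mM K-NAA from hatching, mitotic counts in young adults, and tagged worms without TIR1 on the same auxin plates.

Auxin's own effects would worry most people, but your treated controls account for those.

Your plan resembles those in which a supposedly restricted tool hits extra cells and misplaces a function. The standard somatic driver, eft-3p::TIR1 with the unc-54 3′ UTR, can deplete germline targets, probably because it is weakly expressed there. Experience varies between labs, so for proteins found in both compartments, check germ-cell levels and compare germline-only with single-tissue depletion.

But that problem needs germline protein to destroy, and your germ cells have none at any point in treatment. Go ahead with eft-3p::TIR1. Confirm somatic depletion as usual and compare mitotic counts with your controls. A decrease would support the receptor acting on germ cells from the soma.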